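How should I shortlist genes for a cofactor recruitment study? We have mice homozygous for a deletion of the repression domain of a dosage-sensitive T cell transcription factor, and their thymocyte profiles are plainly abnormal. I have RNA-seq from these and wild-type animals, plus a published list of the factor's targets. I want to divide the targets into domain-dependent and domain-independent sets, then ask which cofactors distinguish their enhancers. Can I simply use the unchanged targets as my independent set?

You first need to know how much protein your homozygotes make. If the domain helps restrain the factor's own gene, deleting it can raise abundance two- to threefold. Extra weakened protein may keep some dependent targets looking normal, even in an abnormal thymus. Those genes would contaminate your independent set and blur the cofactor comparison.

1. Obtain a null allele now. Mate deletion carriers (Δ/+) with +/− mice, which gives Δ/−, +/−, Δ/+ and +/+ at a quarter each. Keep intercrossing for Δ/Δ, and arrange a complete-loss reference, made conditional if nulls die.

2. Before any more sequencing, run intracellular flow on thymocytes of the same stage, with an antibody that binds outside the deletion. Use geometric means to calculate R = (mutant − null)/(wild type − null).

3. Define your gene sets by comparing +/+ with whichever of Δ/− and Δ/Δ gives R closest to one. If homozygote protein is unchanged, your existing data will serve. At about twofold or above, expect to need Δ/−. With a slight excess, one copy may fall short, so also compare Δ/− with +/−.

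4. Phenotype both mutants. Less protein and a worse defect in Δ/−, with nearly normal +/− mice, points to compensation. If Δ/− still overexpresses, some dependent genes may remain hidden.

5. Check stage before scaling each gene's change to the null effect. Sort badly affected cells using markers the factor does not control, and compare their global profiles. An earlier arrest in nulls inflates the denominator. Keep genes that change only in nulls in a third set, because they could reflect either stage or retained function.

This advice rests on one factor, for which lost autorepression was inferred, and some readouts may not respond to dosage. You can look for a hint today by checking whether the factor's own mRNA is raised, but make the decision on protein.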